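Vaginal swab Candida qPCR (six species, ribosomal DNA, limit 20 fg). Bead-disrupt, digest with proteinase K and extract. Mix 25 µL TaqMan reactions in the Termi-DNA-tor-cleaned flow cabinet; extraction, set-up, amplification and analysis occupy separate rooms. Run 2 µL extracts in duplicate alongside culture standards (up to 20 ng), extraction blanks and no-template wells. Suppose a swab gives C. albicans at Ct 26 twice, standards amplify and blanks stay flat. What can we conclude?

The main alternative to consider is that the signal came from your own standards or from earlier PCR products. Your top standard contains a million times the detection limit, so a tiny transfer could produce a late positive. Ct 26 needs considerably more, though. If 20 fg appears somewhere around Ct 36 to 38, your result corresponds roughly to tens of picograms, or a thousand or more times the limit.

That would require nanolitres of the top standard reaching both wells in similar amounts, or a larger transfer into the extract itself, while every blank escaped. Old amplicon is more concentrated, but your separate rooms and cleaned cabinet address that route, and widespread carryover should show in the negatives. An isolated handling accident remains possible, but nothing here suggests one. Inhibition or residual cleaning agent would weaken amplification, so neither would explain this positive.

The other issue is how far to take the result clinically. C. albicans commonly colonises the vagina, and PCR detects DNA from both living and dead cells. This is much more than a borderline trace, but loads in carriers and symptomatic women overlap. That limits what you can say about disease without undermining the detection.

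You can report the swab as positive for C. albicans DNA, comfortably above the detection limit, with no indication of contamination. Your standard curve can give an approximate amount per reaction. Whether the woman has candidiasis depends on her symptoms and examination.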